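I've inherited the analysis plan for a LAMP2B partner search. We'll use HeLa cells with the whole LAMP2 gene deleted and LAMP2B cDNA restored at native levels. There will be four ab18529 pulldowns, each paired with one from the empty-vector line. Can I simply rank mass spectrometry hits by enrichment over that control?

Overexpression artefacts would be most people's concern, but the bait is at its normal level.

I do pause at an antibody meant to single out one isoform, since catching a sibling would import that sibling's partners. In wild-type cells, ab18529 can recover substantial LAMP2A, probably by cross-reaction, so weak CD63 or Alix signals may be LAMP2A's.

For that to happen, though, the lysate must contain LAMP2A. Our cells have no LAMP2 gene, and a LAMP2B cDNA has no exon 9A to splice in. There is no other isoform to catch.

I'll analyse as usual, comparing the four pairs, correcting for multiple testing and ranking by enrichment. Reproducible hits, even modest ones, go forward as LAMP2B candidates.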